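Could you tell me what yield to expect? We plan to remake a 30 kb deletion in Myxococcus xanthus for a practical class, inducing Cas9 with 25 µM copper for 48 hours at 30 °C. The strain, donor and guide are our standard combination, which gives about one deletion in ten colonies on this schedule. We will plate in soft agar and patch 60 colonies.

Expect about six. Your induction is gentle enough to permit growth, and a gentle test can make a weak responder look wholly incapable. With poorer guides, this schedule can give no deletions, probably for lack of Cas9, although a brief, much stronger induction may recover some.

That trouble requires a guide too weak to register under mild induction. Yours already delivers at this dose, with this donor and strain, so a pulse would mainly save time.

Keep your 25 µM for 48 hours. At one in ten, about 30 colonies give a 95% chance of a deletion, so 60 is comfortable. Confirm candidates by PCR from outside the homology arms and by sequencing.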